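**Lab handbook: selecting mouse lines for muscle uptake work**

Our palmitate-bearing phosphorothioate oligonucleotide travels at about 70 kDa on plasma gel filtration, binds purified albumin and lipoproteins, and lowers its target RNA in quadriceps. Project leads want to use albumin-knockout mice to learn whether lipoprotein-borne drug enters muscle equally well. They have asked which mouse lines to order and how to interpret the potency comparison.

1. Establish the knockout's carrier before ordering cohorts. The proposal assumes that drug moves onto lipoproteins, but it may remain at 60–80 kDa on backbone binders such as histidine-rich glycoprotein (HRG).
2. Measure conjugated and unconjugated Kd values for HRG, transferrin, albumin, HDL and LDL. Calculate w = binding-site concentration/Kd and share = w/(1 + Σw), because affinity alone misranks carriers.
3. Recalculate without albumin, using knockout protein levels to allow for compensation. HRG can outweigh lipoproteins severalfold.
4. Profile knockout plasma at trace and dosing concentrations, since scarce carriers can saturate. If the peak stays put, these mice do not test lipoprotein delivery.
5. Use depletion and add-back, because an albumin-sized peak identifies nothing. Evidence for HRG is only suggestive.
6. Read preserved potency cautiously. Substitute carriers could conceal a normal role for albumin.
7. Consider caveolin-1 and FcRn knockouts to examine transport itself. Losing caveolin-1 may cost severalfold in potency, while FcRn's contribution is less certain, so obtain full dose-response curves for your compound.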